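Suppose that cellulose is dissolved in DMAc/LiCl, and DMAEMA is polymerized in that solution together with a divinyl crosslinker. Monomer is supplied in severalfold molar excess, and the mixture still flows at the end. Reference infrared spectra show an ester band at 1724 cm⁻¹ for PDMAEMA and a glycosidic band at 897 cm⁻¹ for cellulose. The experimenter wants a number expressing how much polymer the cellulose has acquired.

The customary route is to precipitate everything, wash it and calculate R = I(1724)/I(897), but this assumes that all unattached polymer washes away. Crosslinked microgel never dissolves.

Let C, G and M be the amounts of cellulose, graft and microgel, and let k be a response factor. Both polymer populations contain ester, so approximately:

R = k(G + M)/C.

The desired value is kG/C, making the inflation factor 1 + M/G. This can exceed ten, and it varies between reactions, so M must be removed physically.

The particles measure around 30 µm, whereas cellulose remains dissolved until water arrives. Separation therefore has to come first. Dilute fivefold with DMAc/LiCl (about 6.6 wt% salt) to lower the viscosity, sediment at about 1,450 × g for 10 minutes, and filter the supernatant through 10–16 µm sintered glass. Then precipitate in water, soak for five days with changes every two, vacuum-dry and measure R.

This derivation assumes that no cellulose sediments, so the washed pellet should lack the 897 cm⁻¹ band. Fine gel and entangled chains may survive, leaving R a relative index that cannot establish bonding.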